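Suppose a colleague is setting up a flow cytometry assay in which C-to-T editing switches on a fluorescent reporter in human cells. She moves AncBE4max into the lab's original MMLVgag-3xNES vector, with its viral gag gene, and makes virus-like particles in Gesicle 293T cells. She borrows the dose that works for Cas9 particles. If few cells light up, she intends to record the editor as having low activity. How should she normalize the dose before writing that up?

She needs to measure the editor itself as well as capsid. Equal volumes, or even equal amounts of capsid, need not contain equal cargo. Native Gag coding sequence restricts the supply of this fusion, and a cell that receives too little editor looks just as dark as one that receives a poor enzyme.

She should prepare Cas9 and AncBE4max particles together and blot them for p30 and a shared cargo epitope. Weak p30 calls for fixing production. A low ratio of editor to p30 calls for human-codon-optimizing the fusion's Gag while retaining the existing Gag-Pol helper. Similar content calls for testing editor and guide by plasmid or mRNA.

Recoding gives about twice as much of this editor per preparation and raises editing in cultured cells. Whether it fills particles better or yields more editor-bearing particles is unsettled. She should titrate independent native and recoded preparations below reporter saturation, match p30 to separate particle quality from quantity, and confirm at several genomic sites.

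The verdict of low activity should stay out of her report until she has checked supply.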